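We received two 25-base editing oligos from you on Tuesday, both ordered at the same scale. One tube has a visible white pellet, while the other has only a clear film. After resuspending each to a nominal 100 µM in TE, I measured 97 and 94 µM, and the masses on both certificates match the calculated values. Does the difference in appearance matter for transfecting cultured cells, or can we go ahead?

You can go ahead, as the difference in appearance doesn't matter. Dried oligos can form a white pellet or a nearly invisible film, depending on how the solution dried and on traces of residual salt. Your readings of 97 and 94 µM are within normal pipetting and measurement error of the target, which shows that both dissolved, and the matching masses support their identity.

For the transfection, these points are worth having to hand:

- You can treat both stocks as 100 µM. If you're comparing the oligos closely, use the measured values, though the correction between them is only about 3%.
- If your protocol works by mass, an unmodified 25-mer at 100 µM is roughly 0.77 µg/µL, so 1 µg takes about 1.3 µL. The certificates give the exact molecular weights.
- TE is fine at the few microlitres normally added to a well. For electroporation, keep the oligo to no more than about a tenth of the reaction volume so that you don't dilute the buffer.
- Mix and briefly spin each tube, then make small aliquots in the hood using sterile, nuclease-free tubes. Store them at −20 °C, where they should keep for at least a year. A working aliquot is fine at 4 °C for a few weeks.

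Use your established transfection conditions if you have them. For a new cell line, try three oligo doses across about a fourfold range around the reagent manufacturer's recommendation, using healthy, actively dividing cells. Include a reagent-only well to show toxicity and any background in your editing readout, plus an oligo that has worked before if you have one.

Should the two give different editing rates, look first at the target strand and the mismatch each one creates, since both can have a large effect even with equally good preparations.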